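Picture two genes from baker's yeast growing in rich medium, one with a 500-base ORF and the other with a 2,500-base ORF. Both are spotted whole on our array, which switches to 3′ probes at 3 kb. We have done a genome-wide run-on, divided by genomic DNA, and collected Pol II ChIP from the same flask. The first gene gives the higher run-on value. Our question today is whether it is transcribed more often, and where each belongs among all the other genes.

You can't tell yet. Across the genome, normalized run-on values slide downward as ORFs get longer, whereas ChIP values barely dip. ChIP skips the labeling reaction, so we take its gentle slope as real and regard the extra decline as artifact.

You might be tempted just to repair the visible break at 3 kb. But look at our two genes. They sit on the same side of it, so the short one would keep its entire unfair advantage.

Instead, take log2 of both datasets and turn them into z-scores over shared genes. Separate the two probe types. Within each, draw one lowess curve against length per assay, starting with a 20% span. The run-on curve minus the ChIP curve is your bias. Subtract it from each gene's run-on z-score, multiply by the original run-on log2 standard deviation, and add back the mean. Now you can compare the genes.

This has been examined on only one platform, so check that your own curves differ, and see whether correlation with H3K36me3 improves afterward.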